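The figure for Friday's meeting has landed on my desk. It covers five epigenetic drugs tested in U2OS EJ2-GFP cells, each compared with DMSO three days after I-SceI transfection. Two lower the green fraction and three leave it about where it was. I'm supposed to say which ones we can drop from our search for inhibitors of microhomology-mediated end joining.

I can't drop any yet. A drug that turns this reporter green without I-SceI could be concealing its own inhibition, and more replicates wouldn't expose it. I'll rerun all five and DMSO with and without nuclease, at matched doses and times.

Wherever the uncut baseline stays put, I'll trust the existing comparison. Wherever it rises appreciably beside the induced signal, I'll label the bar confounded and retest with pre-cut, non-replicating plasmids, corrected for transfection and for intact-reporter expression under that drug. Inhibition there keeps a candidate alive, though it won't establish a chromosomal effect.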